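On a quick reading, I'd have blamed missing stress granules in heated nematodes on too little heat. Yet worms reared at 24°C instead of 20°C seldom form large granules in the gonad core under the same heat shock. Acclimation may be responsible, and rearing needs checking before the dose goes up.

My retina reading has a similar twist. Certain primate cells can answer a faint flash more strongly on returning to darkness than they did initially, probably because intervening light weakens a suppressive circuit. Both preparations respond according to where they have been, as well as to the present stimulus.

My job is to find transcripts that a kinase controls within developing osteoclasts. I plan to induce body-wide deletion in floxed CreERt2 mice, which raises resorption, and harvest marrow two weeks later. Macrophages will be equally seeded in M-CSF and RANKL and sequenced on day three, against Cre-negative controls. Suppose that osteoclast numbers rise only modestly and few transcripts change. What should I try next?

I'm tempted to wait longer before harvest, but that interval is when my groups live under different conditions, and states acquired then may survive into a common assay. The mouse corresponds to the rearing incubator or the earlier light, and RANKL to the heat or flash. Longer exposure to mutant stroma and hormones might give me more hits, which I'd wrongly call the kinase's own targets.

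Marrow from globally deleted mice can form more osteoclasts even when deleting in culture has no detectable effect. Even my modest increase could be entirely carry-over, so it is no evidence of intrinsic action. Unlike an incubator, a mutant mouse can't be set to match its control.

I'll therefore take macrophages from undosed mice of both genotypes and split them between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours. After confirming protein loss, I'll add RANKL, including a submaximal dose, and pursue transcripts whose treatment response differs between Cre-positive and Cre-negative cells.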